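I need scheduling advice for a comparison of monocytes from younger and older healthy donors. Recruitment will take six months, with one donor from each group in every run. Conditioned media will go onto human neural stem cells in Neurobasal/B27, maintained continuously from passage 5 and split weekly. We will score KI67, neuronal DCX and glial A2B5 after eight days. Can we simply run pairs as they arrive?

People will warn about confounding age group with run, but your pairing covers that.

What it doesn't cover is a living detector whose sensitivity is untested and may change along the way. Balancing cancels a shift common to both groups, but cannot restore a difference that the cells fail to register.

Weekly splits will take you to about passage 30. By the twenties, the A2B5 response can disappear and the DCX response shrink by about a third. Worse, Neurobasal/B27 can flatten both from the outset. KI67 keeps falling regardless, so you could wrongly decide that donor age has no bearing on differentiation. The evidence is from one line, and the cause is unknown.

Build the calendar around young cells in a responsive base. Bank enough early vials now to do every run below passage 10. Before recruiting, try one conditioned batch in KnockOut DMEM/F-12 plus 2% B27 against Neurobasal/B27, with cell-free controls and a known inducer. If the former responds as expected, use it throughout, and schedule a thaw ahead of each block of donors.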